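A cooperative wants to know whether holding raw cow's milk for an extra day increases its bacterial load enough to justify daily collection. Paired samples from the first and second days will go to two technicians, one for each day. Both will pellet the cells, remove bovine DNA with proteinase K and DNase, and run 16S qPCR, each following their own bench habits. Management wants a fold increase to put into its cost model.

The usual calculation equates growth with (1 + E)^ΔCt, but this assumes matching preparations. Here E is amplification efficiency and ΔCt is day one's Ct minus day two's. Signal equals load times a preparation factor, so apparent growth equals true growth times the ratio of those factors. Spinning first clots casein, and even nominally sufficient EDTA applied briefly afterward leaves roughly three- to fourfold less signal than early addition. Mixed orders could therefore invent or conceal growth. Have both technicians bring the milk to 30 mM EDTA before spinning. The penalty's size is uncertain, so verify their agreement on a shared milk.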